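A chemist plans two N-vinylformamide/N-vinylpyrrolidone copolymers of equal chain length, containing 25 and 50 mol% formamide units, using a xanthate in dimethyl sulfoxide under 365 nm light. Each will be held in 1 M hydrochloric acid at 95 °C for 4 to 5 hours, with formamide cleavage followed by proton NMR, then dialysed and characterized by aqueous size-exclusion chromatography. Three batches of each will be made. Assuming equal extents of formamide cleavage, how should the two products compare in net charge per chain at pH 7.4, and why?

Let's draw 100 units of each chain. Cleaving the formamides gives us up to 25 primary amines on one and 50 on the other, with neutral pyrrolidones between them. The light and dimethyl sulfoxide serve the polymerisation and shouldn't add appreciable charge. Whatever happens to the xanthate in hot acid involves just one end group. Dialysis removes formic acid and excess hydrochloric acid, leaving counterions that exchange when we buffer the product.

Could the acid also open the lactams? In principle it could, giving a secondary amine and a carboxylic acid. But a five-membered N-alkyl lactam crowded against a backbone is far harder to hydrolyse than a formamide, and the accumulating positive charge repels protons. We'd expect a few percent at most in these few hours. Each opened ring would also be approximately neutral at pH 7.4, so even substantial opening would hardly reverse the comparison.

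The amines can also react with their neighbours. During hydrolysis, an amine can condense with an adjacent amide to form a cyclic amidine. That matters when we assign the NMR spectrum, but amidines are strongly basic and remain cationic, so the ranking holds.

Finally, what does the buffer do? At pH 7.4 an isolated amine is mostly protonated, but a neighbouring ammonium makes protonation harder. In a roughly random chain, we have many more adjacent amines at 50 mol% than at 25 mol%. To cancel the advantage, the protonated fraction would have to halve, yet even polyvinylamine itself is roughly half protonated near neutrality.

So both products should be positive, and the 50 mol% product should carry clearly more charge per chain because it has twice as many amines. We'd expect somewhat less than double the charge, roughly 1.5 to 1.8 times, because crowding suppresses protonation. Lactam opening should not materially change that.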